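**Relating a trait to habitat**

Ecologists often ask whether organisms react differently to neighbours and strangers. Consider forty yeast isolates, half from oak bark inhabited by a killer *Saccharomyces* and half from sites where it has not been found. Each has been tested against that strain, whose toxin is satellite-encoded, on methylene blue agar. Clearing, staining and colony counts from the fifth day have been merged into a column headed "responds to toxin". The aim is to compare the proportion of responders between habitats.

Re-examine the apparent negatives for late changes in cell shape before calculating any proportion. The existing column records only inhibition and death. It omits any isolate that survives normally but eventually forms a raised white halo rich in elongated cells. If such isolates are commoner in one habitat, the omission could create, hide or reverse a difference. These halos are documented in very few pairings, so their frequency must be measured in the collection itself.

Begin by preparing a toxin-free partner for the producer. Culture it on rich medium with about 5 µM cycloheximide, and select a derivative that has no satellite double-stranded RNA and no longer kills a sensitive strain. Spot both versions on each lawn, using around ten independent replicates.

Record clearing and blue staining near day five, and carry on incubating, with a separate entry for white or raised rings. A pairing known to form halos provides the best endpoint. In its absence, two weeks of readings at two-day intervals is a reasonable, though unproven, choice. Treat both habitats alike.

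Next, make buffered saline suspensions from three places: the ring or the lawn bordering the producer, the lawn bordering the derivative, and remote lawn. With a counting chamber and a preset definition of elongation, find the elongated-to-normal ratio for each. Bring the suspensions to 1,000 cells/mL, plate 100 µL and incubate for three days. Relative viability equals the producer-side colony count divided by the remote count. Apply Welch's t-test where variances are unequal.

Nutrition and temperature also affect shape, so accept a halo as toxin-associated only when it is missing around the derivative. Strictly, this establishes dependence on the satellite.

Finally, replace the single column with three, for inhibition, death and morphology. For each habitat, divide the number of isolates positive in any column by the number assessed, and compare those proportions.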